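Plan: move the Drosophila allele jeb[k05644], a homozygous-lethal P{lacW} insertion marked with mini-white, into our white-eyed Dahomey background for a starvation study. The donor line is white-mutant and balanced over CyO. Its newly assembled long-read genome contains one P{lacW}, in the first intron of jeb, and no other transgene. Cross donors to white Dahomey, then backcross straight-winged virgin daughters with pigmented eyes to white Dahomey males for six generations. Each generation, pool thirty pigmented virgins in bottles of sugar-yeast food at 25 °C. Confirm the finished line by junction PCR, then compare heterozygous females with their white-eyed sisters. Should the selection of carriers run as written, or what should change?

Following an insertion by eye colour works when pigment has only one source, that source stays with the allele, and the background is otherwise white. It helps to check those conditions in turn. Both the donor and the recipient are white-mutant, so no normal white gene will segregate and imitate the marker. A second mini-white insertion could lead you to select the wrong chromosome, but the genome assembly shows just one, in jeb. Because the marker lies inside the element that causes the mutation, ordinary recombination will not separate them.

Next, consider which flies you keep. The donors carry the insertion opposite CyO, so choosing straight-winged, pigmented daughters keeps the allele and discards the balancer in the first generation. Passing it through females matters because male Drosophila do not normally recombine at meiosis, and you need crossovers to replace the donor sequence around jeb. Homozygous lethality causes no trouble, since every father is a non-carrier. About half the offspring should be pigmented, making thirty virgins easy to collect.

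You might also wonder whether the element could move or be overlooked. P{lacW} makes no transposase of its own, nothing described here supplies any, and the final junction PCR checks that the original insertion is present. Mini-white can give pale eyes, but overlooking a pale carrier during backcrossing merely costs you one potential mother. Some donor DNA will remain close to jeb after six generations, as in any backcross, and that is no reason to select differently. Meanwhile, pooling thirty females limits drift, and the white-eyed sisters share the carriers' rearing conditions and nearly all their background.

Run the selection of carriers as written. I am confident that eye pigment will track the jeb insertion through these crosses, and the junction PCR you have already planned is sufficient confirmation.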